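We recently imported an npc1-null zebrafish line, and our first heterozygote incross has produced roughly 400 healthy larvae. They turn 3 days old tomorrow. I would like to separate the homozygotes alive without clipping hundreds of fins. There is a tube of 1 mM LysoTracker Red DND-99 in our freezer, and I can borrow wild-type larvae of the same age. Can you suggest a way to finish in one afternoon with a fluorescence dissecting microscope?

Mutants and siblings look much alike when freshly stained, but mutant olfactory placodes keep the dye for hours after sibling placodes begin losing it. Hurrying to catch the strongest signal therefore gives you a poor sort. Build the afternoon around a two-hour washout.

Wash the larvae twice, then incubate them for an hour, away from light, in your stock diluted 1:1000 in egg water. Treat the borrowed wild types identically in their own dish. After three rinses, move everything into dye-free egg water and **leave it covered at 28.5°C for two hours**. With so many fish, offset the dishes to keep that interval equal.

Using 0.16 mg/ml tricaine, inspect the wild types first. Their placodes, just ahead of the eyes, should be faint. If not, refresh the water and give them longer. Then transfer incross larvae whose placodes are still vivid into clean water.

You should find about a hundred, and far more would suggest unfinished washout. The method has not been widely tested, so genotype some bright and some dim fish from this first clutch.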